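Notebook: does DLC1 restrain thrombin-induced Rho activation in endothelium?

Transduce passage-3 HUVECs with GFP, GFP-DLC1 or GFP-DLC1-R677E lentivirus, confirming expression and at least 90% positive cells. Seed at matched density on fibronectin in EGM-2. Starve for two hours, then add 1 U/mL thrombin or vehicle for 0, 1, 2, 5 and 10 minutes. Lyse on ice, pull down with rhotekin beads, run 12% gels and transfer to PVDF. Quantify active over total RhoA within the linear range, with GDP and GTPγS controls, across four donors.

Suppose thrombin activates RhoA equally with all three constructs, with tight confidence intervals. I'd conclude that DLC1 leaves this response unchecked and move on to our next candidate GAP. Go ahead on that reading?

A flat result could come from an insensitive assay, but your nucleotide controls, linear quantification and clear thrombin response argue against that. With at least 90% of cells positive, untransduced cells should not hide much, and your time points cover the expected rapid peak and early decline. So I would believe the result for RhoA averaged over the whole cell. But is that average where you would expect this particular GAP to show itself?

DLC1 binds talin and tensin at adhesions, which concentrates it at the bottom of an adherent HUVEC. Thrombin need not confine its activation of Rho to that region. If most of the active RhoA in your lysate comes from elsewhere, even strong inhibition at the basal membrane could leave all three constructs looking alike. That local pool matters because it helps control adhesion and traction. More donors, more time points or a G-LISA would not recover it, since the spatial information disappears at lysis. I cannot tell from these facts how large the pool is, but DLC1's location makes a false negative a real risk.

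I would keep DLC1 as a candidate and add one experiment. Co-express an active-Rho relocation sensor, such as dT-2xrGBD, with each construct in cells on fibronectin-coated glass, and follow the thrombin response by TIRF, which isolates the basal plane. Compare each cell's signal at about 2 minutes with its prestimulus level, tracking the footprint so that contraction does not mislead you. If recruitment is blunted only by wild type, DLC1 restrains the response locally even though bulk activation is preserved.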